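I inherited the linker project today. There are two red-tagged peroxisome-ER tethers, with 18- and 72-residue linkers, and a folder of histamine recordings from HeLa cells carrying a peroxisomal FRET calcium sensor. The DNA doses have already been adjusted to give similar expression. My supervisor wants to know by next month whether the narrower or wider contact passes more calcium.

What would a weak response from the 18 actually tell me? It might make too tight a gap, or it might barely reach peroxisomes. The 72 might pull them toward the nucleus and a different ER environment. Similar expression excludes neither possibility. Even two good responses would settle little, because native ACBD5 could be supplying attachment that one construct cannot.

So I need six groups: the 18, the 72 and a non-bridging control, each with control or ACBD5 siRNA. For Friday imaging, I will give siRNA on Tuesday and tether and sensor plasmids on Thursday.

I will confirm knockdown on a blot and look for faster peroxisome movement using 50 ms frames. Those movies must precede histamine, since stimulation slows the organelles.

For every cell, I need the share of red signal on peroxisomes and how far they lie from the nucleus. I will compare the constructs only where their peroxisomal intensities overlap. Without overlap, I cannot separate targeting from spacing.

Next comes 100 µM histamine without external calcium, then recovery, then 1 mM calcium. I expect knockdown to reduce the ER release response while leaving the entry response largely intact.

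I will tabulate baseline ratio, peak and their difference, because a tether that lowers baseline can enlarge the rise without raising the peak. Parallel dishes will get a cytosolic sensor.

My key test is the interaction: does the difference between constructs change after knockdown? Each independent transfection counts once. Then I will see whether the difference holds at similar targeting and position. That matching is unproven and the background evidence is slim, so I need a pilot to size the experiment.

I will write "construct effect" unless electron microscopy shows different gaps and targeting, position, contact extent and cytosolic responses agree. Linker rigidity and channel exclusion also remain possible explanations.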